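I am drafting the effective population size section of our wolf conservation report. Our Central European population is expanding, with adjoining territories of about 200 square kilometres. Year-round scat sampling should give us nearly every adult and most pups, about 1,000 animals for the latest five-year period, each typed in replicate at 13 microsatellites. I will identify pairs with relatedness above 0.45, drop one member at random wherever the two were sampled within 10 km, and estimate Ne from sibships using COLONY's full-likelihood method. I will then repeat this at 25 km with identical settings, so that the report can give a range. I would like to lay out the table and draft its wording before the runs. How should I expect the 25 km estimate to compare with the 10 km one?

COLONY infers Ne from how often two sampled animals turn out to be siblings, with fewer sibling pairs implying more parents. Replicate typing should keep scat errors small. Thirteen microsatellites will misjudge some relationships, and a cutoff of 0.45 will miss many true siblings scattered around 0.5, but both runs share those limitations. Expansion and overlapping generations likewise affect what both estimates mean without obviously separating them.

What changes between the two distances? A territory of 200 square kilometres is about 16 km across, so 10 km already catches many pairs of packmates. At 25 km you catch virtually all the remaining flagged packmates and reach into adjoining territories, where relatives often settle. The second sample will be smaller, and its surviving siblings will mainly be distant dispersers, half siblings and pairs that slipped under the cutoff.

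It will also have lost settled breeders whose relatives happen to hold the next territory. How COLONY responds to such a sample had to be measured experimentally in densely sampled wolves, because the simple expectation that fewer siblings give a larger Ne can fail here. With a small microsatellite panel, thinning well beyond one territory can bring the estimate down to somewhere between a half and two thirds of its 10 km value. Support for this is thin, and whether the missing breeders or the reduced sample size is responsible has not been established.

Since your population, coverage and markers are of just that kind, draft the section expecting the 25 km figure to be lower and probably too low. Make 10 km the headline row, as it is nearer the scale of a single pack's range, and label 25 km as a test of sensitivity to wider thinning. Show the latest pack count alongside them, since it tends to approximate Ne in European wolves.

If the drop appears, randomly subsample the 10 km set to the size of the 25 km set and rerun it. A similar fall there would point to sample size as the explanation.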